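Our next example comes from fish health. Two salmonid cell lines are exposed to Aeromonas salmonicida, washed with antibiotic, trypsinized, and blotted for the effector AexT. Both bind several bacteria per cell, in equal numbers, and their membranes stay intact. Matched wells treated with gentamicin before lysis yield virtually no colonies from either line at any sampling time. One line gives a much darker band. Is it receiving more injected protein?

Ordinarily we read the protected band as injection, which fails when one line engulfs more bacteria and thereby hides their effector from trypsin. Equal binding would never reveal that. But look at the gentamicin wells. Bacteria inside intact cells would have survived the drug, and virtually none did, early or late. Neither line has an internal population worth counting. So we carry on as usual. Measure unsaturated bands, correct for the number of cells loaded, and compare independent infections. A reproducibly darker band can reasonably be read as more injection.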